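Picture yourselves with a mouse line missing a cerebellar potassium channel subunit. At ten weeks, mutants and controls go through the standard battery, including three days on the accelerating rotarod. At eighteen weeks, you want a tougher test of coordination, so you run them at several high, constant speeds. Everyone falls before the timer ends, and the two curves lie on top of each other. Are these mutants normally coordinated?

Each latency on that graph is produced by two things: the coordination a mouse started with and what it has learned about rods. During the battery, your mice were learning where to put their feet. A wobbly mutant may profit more from those lessons than a control does, perhaps enough to draw level at every speed.

So equal treatment doesn't rescue the comparison. Nor does changing protocol or avoiding a ceiling, and you can't assume they forgot in eight weeks.

What should you do? Count their earlier trials, then run the fixed speeds on age-matched littermates that have never seen a rod. Next time, reserve those animals from the start. If you have none, try a rod that reverses rapidly, and rerun the familiar test alongside it so that ageing doesn't fool you. Look at trials and sexes separately. Trouble only in beginners, or only with reversals, suggests compensation. Success there supports good coordination.

The evidence for this masking is slim, and randomising littermates to training or none would test it properly. Today, you can write only that previously trained mice showed no detectable difference, and that compensation remains possible.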